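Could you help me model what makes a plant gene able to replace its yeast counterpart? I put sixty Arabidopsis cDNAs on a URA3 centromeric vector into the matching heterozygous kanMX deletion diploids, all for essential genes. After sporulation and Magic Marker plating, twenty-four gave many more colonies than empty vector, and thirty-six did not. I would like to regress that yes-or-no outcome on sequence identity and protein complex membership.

Your counts arise from rescued deletion spores that grew enough to be seen, plus background colonies that escaped selection. Weak rescue can disappear into that background, although this may not explain every miss. Plating can overlook around a third of true complementation, and even native yeast genes sometimes score negative. Your regression could therefore end up describing ease of detection, so settle the outcomes first.

1. Compare each plating with both empty vector and the native gene. Keep the twenty-four positives once you confirm plasmid dependence.
2. Dissect tetrads for all thirty-six negatives, with both controls. This matters most. Include those whose native control plated well, since that shows only that strong rescue is visible. Use your existing diploids and nonselective medium, and allow about a week.
3. Count every survivor, however small. Empty vector should yield at most two per tetrad. Rescue yields some tetrads with three or four, as the plasmid misses some spores.
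4. Replica-plate to identify rescued spores, which grow on G418 and without uracil but fail on 5-FOA.
5. Begin with twenty tetrads, continuing until you have about fifteen plasmid-bearing wild-type spores. Roughly as many deletion spores will have received the plasmid.
6. Score recurring rescued spores as complementation, marked partial if consistently smaller than with the native gene. Score a negative only if adequate dissection finds none and the native gene rescues. If that control fails, or empty-vector deletion spores survive, leave the gene unresolved.

Then fit the model to the resolved calls, reporting plating and dissection in separate columns. Remaining negatives may reflect expression, localization, or codon usage.

The miss rate rests on little evidence, and other labs' results are mixed, so check it by comparing your two columns. The false-positive rate is also poorly known, which makes dissecting a few positives worthwhile.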